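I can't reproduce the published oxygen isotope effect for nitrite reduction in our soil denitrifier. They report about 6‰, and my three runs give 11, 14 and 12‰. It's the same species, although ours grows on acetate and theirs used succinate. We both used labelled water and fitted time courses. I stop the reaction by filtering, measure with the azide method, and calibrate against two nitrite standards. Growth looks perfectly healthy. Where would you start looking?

I'd start with oxygen exchange between nitrite and your labelled water, which can make the remaining nitrite heavier and mimic a larger isotope effect. Your runs agree well enough to suggest something systematic. In order, I'd consider:

- Exchange may be occurring in the culture or stored filtrate, since filtering doesn't stop it. Analyse immediately or freeze at about pH 12, and include exchange in the fit, using a sterile control at the culture's pH and allowing extra exchange by the cells.
- The azide reaction also exchanges oxygen with water, so standards in ordinary water won't correct labelled samples. Prepare both in matching medium and water, at the same nitrite concentration, and check that they bracket your samples. Make sure the buffer still acidifies any alkaline samples.
- The calculations may differ. Compare exchange terms, water δ¹⁸O and definitions, and fit their published data with your code if you can. If your strain exchanges oxygen rapidly, the fitted effect might drift with the label even with an exchange term.
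- The difference may be real, since carbon source can alter uptake and reduction rates, and strains can differ in their nitrite reductase.

The quickest test is one culture split between ordinary and labelled water, with aliquots analysed immediately and after your usual storage. Fit each water separately, since a true effect is the same in both. Dependence on storage implicates preservation, while dependence on water alone implicates exchange in the incubation or azide step, which matched standards will separate. Check δ¹⁵N too, as agreement with their nitrogen effect argues for an oxygen artefact.

If 12‰ survives, compare acetate and succinate side by side, ideally including their strain.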